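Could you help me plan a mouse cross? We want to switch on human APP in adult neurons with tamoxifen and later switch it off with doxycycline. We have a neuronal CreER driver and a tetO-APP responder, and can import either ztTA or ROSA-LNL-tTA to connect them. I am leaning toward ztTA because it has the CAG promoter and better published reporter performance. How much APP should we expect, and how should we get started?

Import ROSA-LNL-tTA, and expect total APP of roughly two to three times endogenous. With neuronal CreER and tetO-APP, ztTA can give no detectable transgene at all. Expression requires stop-cassette excision, tTA production and responder activation in the same cell. A strong promoter cannot guarantee that chain, and neither can success with a reporter.

The evidence against ztTA comes from one laboratory, and a colony defect has not been excluded. Any untested combination could be silent, so check yours before expanding it.

1. Breed about four mice in each of five groups: nontransgenic, responder only, converter plus responder, untreated heterozygous triples and triples given tamoxifen.
2. Induce at about eight weeks. The expected level assumes 180 mg/kg tamoxifen intraperitoneally on five consecutive days. Pilot tolerability first, because this regimen can kill mice, especially older ones.
3. Harvest cortex and hippocampus two weeks later.
4. Blot with the human-specific antibody 6E10 to see whether any transgene is present. Include a known positive lysate so that a blank lane is interpretable.
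5. Measure total APP with Y188, using standards spanning 0.5 to 4 times endogenous. Divide each APP/GAPDH ratio by the nontransgenic mean ratio. A value of 1 means that nothing was added.
6. Judge leak from APP in the untreated triples, since a Cre reporter may leak differently.
7. If induced triples are negative, check stop-cassette excision and tTA transcripts to locate the break, or change converters.

Finally, compare the measured level with your purpose. Two- to threefold may serve for seeding or circuit work, whereas plaques within a year typically need five- to tenfold, depending on the mutations.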